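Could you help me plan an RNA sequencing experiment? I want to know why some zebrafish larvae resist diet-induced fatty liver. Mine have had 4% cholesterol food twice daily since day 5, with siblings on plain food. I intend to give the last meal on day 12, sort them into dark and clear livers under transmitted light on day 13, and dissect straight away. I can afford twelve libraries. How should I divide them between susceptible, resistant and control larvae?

First move the sort to day 14, about 48 hours after the last meal. Opacity keeps developing without food, and one day of fasting is little better than none. On day 13, roughly a quarter of responders could still look clear, so your "resistant" libraries might consist mostly of susceptible fish.

After the day 12 meal, transfer both groups to clean, food-free water. Two days later, anesthetize and image them with fixed illumination, exposure and white balance. Divide mean liver gray value by that of adjacent muscle, with lower ratios meaning darker livers. Starvation can itself cause steatosis, so check that controls stay clear, and confirm lipid in spare larvae with Oil Red O.

The timing rests on limited evidence, so follow some individuals at 0, 24 and 48 hours before ordering libraries. Expect few cholesterol-fed larvae to remain clear. If enough do, sequence four independent pools per group. Otherwise, compare six pools per diet, accepting that this addresses the dietary response rather than resistance. Report the phenotype as fasting-associated steatosis at 48 hours.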